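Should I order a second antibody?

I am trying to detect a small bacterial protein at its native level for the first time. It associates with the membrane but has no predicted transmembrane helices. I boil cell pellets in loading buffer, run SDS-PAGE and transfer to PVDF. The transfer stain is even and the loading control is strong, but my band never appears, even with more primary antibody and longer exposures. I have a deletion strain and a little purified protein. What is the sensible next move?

Before spending money, put an unheated sample next to a boiled one. Every attempt you describe shares the boiling step, and that step alone can make a faint band vanish. People usually skip it only for proteins that cross the membrane several times, but a compact, membrane-associated protein can also be affected, even if it is soluble without detergent.

Your loading control cannot warn you, because it may survive heating perfectly well. Testing only boiled purified protein would not settle things either, as a blank could mean heat loss or a poor antibody.

Start with fresh wild-type and deletion cells, and sonicate them on ice with protease inhibitors. Until now, boiling has been breaking your cells and inactivating proteases, so both jobs need covering. Mix each lysate with reducing Laemmli buffer and split it. **Leave one portion on the bench for 10–15 minutes and give the other 5 minutes at 95 °C.** A third portion at 37 °C for 10 minutes is optional. These settings are customary and have not been optimised. Load equal amounts straight away on a single gel, including purified protein handled each way.

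Accept a band only if the deletion strain lacks it, because unheated protein may run away from its predicted position. Then use the condition that makes that band strongest. A band confined to the unheated wild-type lane means your earlier blanks were false negatives, whereas equal signals mean you can keep boiling.

If neither treatment works, try an unboiled membrane fraction and measure sensitivity by adding a dilution series of purified protein to unboiled lysate. A remaining blank means "not detected", which is weaker than "not expressed". Overexpressing a tagged copy may give a signal, but it cannot establish native expression, and the excess may spill into the soluble fraction.

How often globular proteins suffer this loss is poorly documented, which is why you should test yours both ways.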